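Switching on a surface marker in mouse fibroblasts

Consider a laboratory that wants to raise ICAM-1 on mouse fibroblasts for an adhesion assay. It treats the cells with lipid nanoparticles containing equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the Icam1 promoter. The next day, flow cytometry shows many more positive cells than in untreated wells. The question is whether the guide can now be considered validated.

Such a signal can arise in two ways. The guide may recruit activators to the promoter, or excess MPH may activate it without any targeting, despite having no DNA-binding domain. Untreated wells cannot distinguish these causes, so the guide remains unproven.

Reset the dCas9-VP64 : MPH : guide mass ratio to 0.8 : 0.00625 : 1, or about 80 ng, 0.6 ng and 100 ng per 100,000 cells. Equal masses give over 100 times as much MPH per unit of guide, so a severalfold cut is too small.

Package the RNAs separately and vary only MPH, from 100 ng to 0.1 ng, plus zero. At each dose, subtract the percentage of positive cells with a scrambled MS2-loop guide from that with the Icam1 guide. Keep the lowest dose that nearly maximises this difference while scrambled wells resemble untreated ones. Then co-encapsulate, titrate the total dose and check the scrambled guide again.

The starting ratio rests on limited evidence from human T cell reporter lines. Only the titration will show how much background these fibroblasts have.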